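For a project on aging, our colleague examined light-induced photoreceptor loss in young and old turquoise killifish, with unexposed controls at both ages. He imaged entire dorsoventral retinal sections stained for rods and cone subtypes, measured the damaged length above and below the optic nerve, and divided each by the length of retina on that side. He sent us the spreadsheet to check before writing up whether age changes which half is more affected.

Splitting at the nerve and normalizing is a familiar routine, but it compares halves only if the nerve is centered. In zebrafish it lies well ventral, which puts the central damage band on the "dorsal" side and can flip the rod comparison. Normalization changes the denominator while leaving the damage misfiled. Whether killifish share this problem is something his own images can settle.

We recommend retracing each retina as one continuous arc, with the ventral margin at 0 and the dorsal margin at 1. The divider is then 0.5, and the nerve is simply another recorded position. For a lesion running from a to b, the percentage of the ventral half affected is 200 × max(0, min(b, 0.5) − a). For the dorsal half, it is 200 × max(0, b − max(a, 0.5)).

He should set borders separately for every subtype, using fixed criteria against controls matched for age and position, and calculate within-fish differences before comparing ages. Any damage between the nerve and 0.5 is currently in the wrong column.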